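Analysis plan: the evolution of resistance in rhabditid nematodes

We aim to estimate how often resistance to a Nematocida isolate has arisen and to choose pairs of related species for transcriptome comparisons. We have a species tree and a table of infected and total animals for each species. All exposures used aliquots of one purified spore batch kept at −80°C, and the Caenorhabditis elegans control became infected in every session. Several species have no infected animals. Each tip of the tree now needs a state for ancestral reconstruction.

Tables like this arise from feeding spores to larvae and looking for parasites days later, so each zero reflects the inoculum as well as the host. Spores stored at −80°C can lose the ability to infect a barely susceptible species while still infecting C. elegans. Our controls therefore cannot validate the zeros, and coding them as resistance could invent evolutionary transitions.

We will assign states as follows.

1. Keep all positives. Code every zero as unknown until it has been retested with spores that were never frozen.
2. Grow the parasite in live worms, and have test larvae ready on purification day. Purify, filter out worms and eggs, count, and plate that same day.
3. Give equal doses to at least two strains of each unresolved species, including the original strain. Add a higher dose, a permissive host, and spore-free plates. Run about three rounds, purifying anew and repeating the controls for every round or staggered group.
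4. Score meronts and spores after about 72 hours at 23°C, and revisit negatives at 120 hours. Log spore age, storage history, and infected and total counts.
5. Code species infected only by fresh spores as weakly susceptible. Code remaining zeros as no infection detected under these conditions. For n animals examined, attach a 95% upper bound of about 3/n on the infected fraction, valid for that inoculum alone.
6. Only then reconstruct ancestral states and select species pairs.

Evidence for the storage effect is thin, so the table may not change. Retesting is nevertheless cheap compared with sequencing a wrongly chosen pair. Before using frozen spores in later comparisons, we will test one preparation fresh and after the intended storage period, with identical doses and strains. That check will include the least susceptible host that fresh spores infect, which will then become our sensitivity control.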